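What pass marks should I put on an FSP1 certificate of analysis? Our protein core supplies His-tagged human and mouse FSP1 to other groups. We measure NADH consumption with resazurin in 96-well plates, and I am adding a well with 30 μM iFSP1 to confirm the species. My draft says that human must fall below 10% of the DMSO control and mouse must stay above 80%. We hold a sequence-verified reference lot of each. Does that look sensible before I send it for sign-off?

Change the mouse criterion, because it is likely to fail good protein. iFSP1 is human-specific in cells, but it can inhibit purified mouse FSP1 in your assay. Plan on an IC50 near 13 μM for mouse and 0.33 μM for human. At 30 μM, that leaves roughly 30% and 1% of their activity.

Start by titrating both reference lots from about 0.01 to 100 μM, as far as solubility permits. Use the exact assay that will go on the certificate, with NADH and resazurin concentrations fixed, since they can shift the IC50.

Subtract the blank, divide each rate by the DMSO control, and fit fraction remaining = 1/[1 + ([I]/IC50)^h]. Let the Hill slope h vary, since a value of 1 is only a planning assumption.

The change that matters most is moving the identity well to √(human IC50 × mouse IC50). That should be near 2 μM, where human keeps about 14% of its activity and mouse about 86%.

If you must retain 30 μM, begin with limits of at most 10% remaining for human and 15–50% for mouse. That well is weak evidence of species, so run the low dose beside it.

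Then repeat the assay on separate days with both references on each plate. Set the final pass marks from those runs and confirm that the two ranges do not overlap. Settle any borderline lot with a full titration or an intact mass.

If you add a supposedly species-independent control such as CP1, give it its own curve on each enzyme. Similar binding does not guarantee similar inhibition.

My numbers rest on limited evidence and the starting limits are unvalidated, so trust your curves over them, especially with another construct or electron acceptor. Also, do not let customers infer that iFSP1 is suitable for mouse cells or animals.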